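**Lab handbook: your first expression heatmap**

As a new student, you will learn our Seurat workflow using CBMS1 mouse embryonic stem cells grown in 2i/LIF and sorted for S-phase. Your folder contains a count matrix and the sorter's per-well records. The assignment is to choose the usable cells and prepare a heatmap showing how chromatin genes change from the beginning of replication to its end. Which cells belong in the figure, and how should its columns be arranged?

1. **Choose cells by library quality and DNA content.** Never subset this dataset on Seurat's phase column. When DNA-verified S-phase CBMS1 cells are scored alone, most come out as G1. The few labeled S are early in S, and the few labeled G2/M are late in S. Keeping only S calls would leave you with a small heatmap of early replication.

2. **Map the human marker symbols to mouse genes, then run the scoring.** The program needs to find its genes, although mapping is not a proven repair for the calls. Look at both scores as well as the label. G1 is what Seurat writes when both are negative, and no G1 markers are involved.

3. **Plot the labels against recorded DNA content.** Frequent G1 calls in clearly mid-S wells show that your dataset is affected. In that case, first try assigning phase from the DNA readings, because these are independent of expression.

4. **If you need a fine column order, consider markers tied to replication.** One workable route is to sequence DNA and RNA from the same cells, at about four million DNA reads per cell. Call replicated regions by copy number against G1 controls in 40–80 kb bins. Exclude X and abnormal chromosomes, which can confuse that comparison. For cells that are 10–90% replicated, fit each gene's log expression against percentage replication with a generalized additive model, and select genes at a false discovery rate of 0.01–0.05. Use these for ordering within S, without assuming that they correct phase labels.

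5. **Validate the markers in independent mouse embryonic stem cell data.** CBMS1 markers give a broadly similar trajectory in such data, judged by rising Plk1 expression, so an existing CBMS1 list may save you step 4. Do not borrow hTERT-RPE1 markers, because they do not transfer.

6. **Draw the figure.** Include every good library whose DNA places it in S, whatever its phase column says.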